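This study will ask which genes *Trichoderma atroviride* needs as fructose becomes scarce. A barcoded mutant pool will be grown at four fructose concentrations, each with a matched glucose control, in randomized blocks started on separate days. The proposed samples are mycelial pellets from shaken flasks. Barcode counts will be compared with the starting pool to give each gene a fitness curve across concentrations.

In this species, fitness against the starting pool barely correlates between liquid replicates (R near 0.1), whereas fresh conidia from agar give roughly 0.6. Curves fitted to pellet scores could therefore largely trace noise. The difference remains unexplained and may be smaller for fructose-versus-glucose scores, so a format comparison will precede the concentration series.

One spore pool will seed fructose and glucose media in triplicate, both in flasks and on agar, with identically prepared starting samples. We will confirm that the lowest sugar concentration permits sporulation. Mycelium will be collected at 48 hours, and new conidia after 84 hours at 28 °C. Each format will be judged on its fructose-versus-glucose scores, using replicate correlation, scatter and depletion of known mutants.

Should both perform poorly, we will increase inoculum, read depth and replication, then repeat the comparison, since those remedies are unproven here. Should both perform comparably well, we will retain flasks. Should agar remain clearly superior, every block will be run spore to spore.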